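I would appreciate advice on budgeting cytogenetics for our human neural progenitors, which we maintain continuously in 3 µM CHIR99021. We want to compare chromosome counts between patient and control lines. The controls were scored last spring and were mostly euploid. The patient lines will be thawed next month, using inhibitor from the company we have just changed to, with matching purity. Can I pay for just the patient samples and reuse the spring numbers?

Your patients and controls would receive CHIR99021 from different companies, so a reagent effect could masquerade as disease. In rat ES cells, such a switch can roughly double aneuploidy within a few passages without visibly affecting growth. Whether human progenitors respond likewise is unestablished.

Leave the patient vials frozen. Grow halves of one karyotyped control culture in each product for at least three passages, then have about 55 coded metaphases scored from each. Unless the confidence interval for their difference excludes a shift large enough to distort your comparison, use the original product. Do not reuse the spring numbers across untested sources.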